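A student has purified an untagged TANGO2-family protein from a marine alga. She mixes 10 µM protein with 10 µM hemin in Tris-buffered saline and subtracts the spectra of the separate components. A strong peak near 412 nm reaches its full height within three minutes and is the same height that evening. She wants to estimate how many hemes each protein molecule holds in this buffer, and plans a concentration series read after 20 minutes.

**1. When would a 20-minute reading mislead?**

Some TANGO2-family proteins take over four hours to show a Soret peak with ferric hemin. A missing or rising peak calls for six hours of scans with and without reductant before titrating.

**2. Does that apply here?**

No. Her signal is complete within three minutes and stays constant, so 20 minutes is ample.

**3. How should she proceed?**

She should titrate 0–30 µM hemin as planned, subtracting matched controls. Saturation near 10 µM would suggest one heme per protein.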